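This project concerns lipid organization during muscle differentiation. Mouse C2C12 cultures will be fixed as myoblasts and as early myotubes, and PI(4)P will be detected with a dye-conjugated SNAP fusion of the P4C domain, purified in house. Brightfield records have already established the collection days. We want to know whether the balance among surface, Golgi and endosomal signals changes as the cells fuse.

All three pools will be measured in one preparation. Separate digitonin and saponin samples are a requirement of antibody staining, and adopting them for recombinant P4C would needlessly unpair our measurements.

Cultures will receive 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde in PBS) for 20 minutes at room temperature, two rinses, and 20 minutes in 50 mM ammonium chloride. After washing in cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), they will spend 45–60 minutes on ice in buffer with 500 nM probe, 0.5% saponin and 5% BSA. Three cold washes will precede post-fixation in 2% paraformaldehyde (10 minutes on ice, 10 at room temperature), quenching, rinsing and mounting.

Markers will define each compartment. We will divide background-subtracted mean Golgi intensity by the same cell's surface value and report endosomal signal alongside this relative index.

Support comes largely from qualitative HeLa images, so at both stages we will check that GSK-A1, PI4KIIIβ-IN-10 and PI-273 (separately, 100 nM, 30 minutes) preferentially reduce surface, Golgi, and endosomal plus some Golgi signal, respectively.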